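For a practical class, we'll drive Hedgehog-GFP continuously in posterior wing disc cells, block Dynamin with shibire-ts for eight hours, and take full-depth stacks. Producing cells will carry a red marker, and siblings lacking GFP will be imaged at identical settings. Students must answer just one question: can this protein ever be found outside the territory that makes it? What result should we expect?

Autofluorescence is the obvious worry, but the GFP-free siblings will reveal it. You are also imposing a block on tissue that is already loaded, which mixes old molecules with new and can mislead anyone who wants to locate only the new ones. That is probably part of why constitutive Hedgehog accumulates basally under the block, while Hedgehog induced with it forms apically biased puncta.

Your students, however, are asking whether the protein ever leaves home. A molecule that crossed the boundary yesterday answers that as well as one that crossed an hour ago, and your stacks will catch it at any depth. Expect GFP beyond the red territory, including accumulation on basal membranes, and so the answer yes. Keep the continuous driver, run the eight-hour block, and have the class compare anterior signal with that in the siblings.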